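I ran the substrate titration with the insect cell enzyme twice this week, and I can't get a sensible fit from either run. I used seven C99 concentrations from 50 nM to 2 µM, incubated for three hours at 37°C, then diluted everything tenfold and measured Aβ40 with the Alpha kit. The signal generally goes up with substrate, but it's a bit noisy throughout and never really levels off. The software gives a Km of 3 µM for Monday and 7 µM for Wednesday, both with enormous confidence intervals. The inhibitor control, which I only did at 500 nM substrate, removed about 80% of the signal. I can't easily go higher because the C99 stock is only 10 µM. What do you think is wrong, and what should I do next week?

Your titration probably stops short of saturation. Both estimates exceed your highest concentration, so the software cannot separate Km from Vmax, and 3 and 7 µM are not meaningfully different.

Three things could also distort the curve. Uncleaved C99 may contribute background that rises with concentration and hides a plateau, which would fit the 20% left with inhibitor. Also, your top reaction is 20% C99 stock, so any detergent in it varies across the series unless you compensate. Finally, if your C99 was frozen, especially for over a week, it may stay active yet give erratic readings at low substrate, possibly because aggregates bridge the beads.

Next week, first run a time course at 50 nM and 2 µM, sampling at 30, 60, 120 and 180 minutes, and choose a time that is linear for both. Then, using C99 immediately after purification, repeat the titration in triplicate with equal C99 buffer throughout and an inhibitor control at every concentration, such as 10 µM L-685,458. Spin the C99 first and use one enzyme master mix to reduce scatter. Convert counts to Aβ40 using standards in matching buffer, then subtract the paired controls. Check one standard with 200 nM C99 added, since that much carries into detection and could compete for antibody. Standards miss the aggregation artifact, so also check that real reactions at low substrate dilute proportionally, especially before trusting frozen stock.

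If the corrected curve bends clearly, fit it. Otherwise, report the initial slope as apparent Vmax/Km and state that saturation was not reached at 2 µM. If the dilution check passes, that is enough to compare preparations, so only make a stronger stock if you need Km itself.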